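Is a matched control necessarily a normal one? Cells carried through gene-editing selection with their target gene intact can, for unknown reasons, make far less of its protein than the original line. Being partly depleted already, they may understate what a knockout changes.

Uncoated steel seems an equally natural match for steel with an antiviral coating. But prolonged wet contact with the bare metal can remove most recoverable virus, which inert plastic alongside would reveal. Each control has already travelled some way towards the expected result.

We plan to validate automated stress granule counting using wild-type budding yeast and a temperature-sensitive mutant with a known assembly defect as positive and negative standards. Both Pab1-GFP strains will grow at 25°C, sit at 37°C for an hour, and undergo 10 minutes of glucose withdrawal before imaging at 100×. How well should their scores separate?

The positive standard is assumed to come through its preparation unchanged. Wherever preparation mimics the defect, standards converge. Warmed wild type stands where the selected cells and bare steel did, while unwarmed yeast would supply the original line or the plastic. Separation may be poor, and sound software could take the blame.

Holding yeast at 37°C for an hour can itself suppress these granules, although the mechanism is unproven and the size must be measured locally. Prepare the standards as follows.

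1. Test wild type after 0, 10, 20, 30 and 60 minutes at 37°C, counting fed and starved cells by eye.
2. Choose a hold that preserves near-unshifted induction, starting with 10 minutes in prewarmed medium.
3. If that fails to expose the mutant's defect, try an hour at 33°C.
4. If wild-type foci are sparse, shorten or cool the hold. Keep starvation at 10 minutes, because granules can begin resolving by 30.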